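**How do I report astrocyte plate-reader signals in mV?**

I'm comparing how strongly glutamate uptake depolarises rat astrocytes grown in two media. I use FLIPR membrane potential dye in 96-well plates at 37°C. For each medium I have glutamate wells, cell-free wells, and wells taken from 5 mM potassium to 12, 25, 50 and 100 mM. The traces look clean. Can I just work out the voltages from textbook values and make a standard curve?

**Best answer**

Textbook permeabilities in the Goldman-Hodgkin-Katz equation can give a lovely curve with the wrong scale. Too much assumed sodium or chloride permeability narrows the calculated voltage range, so the dye seems more sensitive than it is and all your responses come out small. Try a Nernst calibration, separately for each medium and culture preparation.

1. Make the potassium solutions by swapping out sodium, and ensure additions don't dilute the dye or quencher.
2. Subtract the cell-free signal. Call the 5 mM baseline F0 and the settled signal F. Allow roughly half a minute, as the dye is slow.
3. Fit ln(F/F0) = c + s × ln(K/5) and check that it is linear. Your four raised concentrations qualify because they exceed 10 mM. Omit the baseline point and leave c free, since cells stray from Nernst near resting potassium.
4. Take the dye's apparent charge as z = −s.
5. Once z passes the check below, convert with ΔV = (26.7 mV/|z|) × ln(F/F0). That constant is the 22°C value of 25.4 mV scaled to 37°C.

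**The check matters most: z should be about −0.6 to −0.7.** When potassium controls the potential, you can get within roughly 10% of voltage clamp. Don't take that control for granted, even with astrocytes' reputation for high potassium conductance.

If the magnitude reaches 1 or more, suspect a compressed axis and understated responses. If it falls well short of 0.6, your cells may be moving less than Nernst says, and your millivolts could be too high by a factor of two or more. Get electrical confirmation before using that calibration.

The expected range comes from scant single-cell evidence with the blue dye at room temperature. Your warmer wells and plate-reader background could also alter the slope. Recording fluorescence under perforated-patch voltage clamp, in matching conditions, is the best way to check.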